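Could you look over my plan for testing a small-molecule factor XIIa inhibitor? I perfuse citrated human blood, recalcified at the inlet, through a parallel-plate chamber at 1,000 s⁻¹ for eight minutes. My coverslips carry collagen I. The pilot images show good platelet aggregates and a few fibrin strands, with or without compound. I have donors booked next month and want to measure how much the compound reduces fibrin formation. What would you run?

Add a collagen spot carrying immobilised tissue factor (TF), and make it your primary test surface. Your present coating produces hardly any fibrin to inhibit. You might expect TF to bypass factor XIIa, but in short arterial runs the resulting fibrin can still depend partly on it, giving your compound a larger absolute effect.

Apply two 2 µL spots of fibrillar collagen I at 50 µg/mL. Rinse after an hour, overlay the downstream spot with roughly 500 pM TF, and block. More TF brings fibrin on sooner, so titrate it with vehicle and corn trypsin inhibitor (CTI) until vehicle fibrin builds mostly between minutes four and eight.

Give every donor five arms: vehicle, your compound, CTI at 40 µg/mL in the collection tube, inactivated factor VIIa at 1 µM, and those two reference blockers combined. Immediately before the chamber, mix ten parts blood with one part buffer containing 63 mM CaCl₂ and 32 mM MgCl₂. Image platelets and fibrin every two minutes, set the fibrin threshold above platelet-bound fibrinogen, and note when fibrin first appears.

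Calculate Δ = vehicle coverage − inhibited coverage for each donor and spot, then compare spots using Δ(with TF) − Δ(without TF). Show your baselines, and skip percentages wherever vehicle is near background. A reduction on TF is not in itself evidence that your compound hits another protease.

Before interpreting anything, confirm that TF speeds fibrin formation, inactivated factor VIIa suppresses it, and the combined blockers beat either alone. The evidence for this pattern is thin and other labs report mixed results, so let your CTI arm tell you whether it holds in your chamber. If CTI has no effect, adjust TF before judging the compound. Do not extend your conclusion to venous shear, soluble TF, denser TF coatings or static plasma tests.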